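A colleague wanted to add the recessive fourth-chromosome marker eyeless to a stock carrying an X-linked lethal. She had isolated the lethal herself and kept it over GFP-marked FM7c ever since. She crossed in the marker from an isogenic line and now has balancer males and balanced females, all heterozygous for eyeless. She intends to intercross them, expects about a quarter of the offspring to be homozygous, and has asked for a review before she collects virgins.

Confirm which balancer is in the cross. The one that defeats this scheme is Tubby-marked FM7-A, an X;4 translocation whose essential X tip and rDNA ride on an unmarked fourth chromosome. Its males need that chromosome, so they cannot be homozygous for another fourth, and marker ratios are distorted. Her lethal has only ever been kept over FM7c, which is not implicated. She should go ahead with the intercross, expect roughly one quarter homozygotes, and found the stock from eyeless balancer males and eyeless females carrying the balanced lethal.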